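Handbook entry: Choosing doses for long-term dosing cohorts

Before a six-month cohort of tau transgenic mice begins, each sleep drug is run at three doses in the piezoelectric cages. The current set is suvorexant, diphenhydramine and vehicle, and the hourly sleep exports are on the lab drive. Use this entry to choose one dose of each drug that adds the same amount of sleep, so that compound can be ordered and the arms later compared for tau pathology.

1. Use the exports only to shortlist doses. The cages score stillness with regular breathing as sleep, so a sedating antihistamine can earn credit for quiet wakefulness. Doses that look equal may deliver unequal sleep for six months.
2. Before ordering, record EEG/EMG and piezo together in a subset given vehicle and each shortlisted dose at the planned dosing time. The error depends on the drug, and no universal correction exists. If mice receive several treatments, allow washout and balance the order to limit carryover and order effects.
3. Score wake, NREM and REM hourly. Summarize light and dark phases separately, because daily totals can hide active-phase sedation.
4. For each treatment and phase, calculate bias = piezo sleep − EEG sleep. Then true gain = piezo gain − (drug bias − vehicle bias). Subtracting vehicle alone removes only the shared error.
5. Compare the drugs directly on EEG total and NREM sleep. Accept the doses only if the confidence intervals exclude differences that are substantial relative to the gain. Otherwise, adjust them using EEG, since an unmatched cohort cannot rule out sleep duration as the cause of a tau difference.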